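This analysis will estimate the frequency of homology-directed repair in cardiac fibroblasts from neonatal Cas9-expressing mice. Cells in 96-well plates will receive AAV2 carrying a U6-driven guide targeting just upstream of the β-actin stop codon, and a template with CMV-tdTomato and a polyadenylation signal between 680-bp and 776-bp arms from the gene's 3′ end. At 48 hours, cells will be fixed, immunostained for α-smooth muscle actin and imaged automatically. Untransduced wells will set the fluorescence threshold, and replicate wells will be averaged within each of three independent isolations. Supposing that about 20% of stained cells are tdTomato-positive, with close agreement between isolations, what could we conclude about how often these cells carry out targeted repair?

The reading depends on whether a cell can turn red without repairing anything. In this construct it can, because tdTomato has its own CMV promoter and polyadenylation signal. Any AAV genome that reaches the nucleus and becomes double-stranded can express it as an episome, with no cutting or integration. Random integration or capture of the vector at the break would also give red cells.

This is unlikely to be a small background. Episomal expression is the normal outcome of AAV transduction, and 48 hours allows too few divisions to dilute it away. It could account for nearly all of the 20%. Untransduced wells measure only autofluorescence, agreement between isolations shows only that the signal is reproducible, and α-smooth muscle actin staining says nothing about where the cassette sits.

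To measure repair by imaging, the template should be rebuilt with promoterless tdTomato fused in frame to β-actin, so that fluorescence depends on correct insertion and decorates actin fibres. The same template with a non-targeting guide would set the background. Both junctions should be confirmed by sequencing, using primers outside the homology arms, and a validated junction-specific digital PCR could estimate the fraction of targeted alleles.

As designed, the result would show that about 20% of stained cells were transduced and expressed the reporter. It would not tell us how often they carry out targeted repair, which could be close to never.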